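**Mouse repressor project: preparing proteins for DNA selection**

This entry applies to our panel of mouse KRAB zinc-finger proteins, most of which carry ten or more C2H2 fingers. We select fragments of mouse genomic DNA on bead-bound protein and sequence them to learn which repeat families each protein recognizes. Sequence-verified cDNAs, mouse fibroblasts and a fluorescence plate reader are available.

Whether a zinc-finger array yields a motif depends heavily on where it was made. For human proteins, expect success about half the time from wheat germ, a sixth from human cells and a tenth from bacterial translation.

1. Start with wheat germ extract, because a native host is no assurance of activity. Use an SP6 vector with N-terminal eGFP and 5 µL of coupled reaction per selection per cycle.
2. Try full-length and array-only versions of large proteins, since either may be the one that works.
3. Use fluorescence and blots only to catch failed expression, because unproductive preparations often look normal.
4. Capture on BSA-blocked anti-GFP beads for one hour, then wash to remove extract and template DNA.
5. Bind the library for one hour at pH 7 with about 140 mM KCl and zinc, which the fingers need. Wash extensively, amplify and repeat.
6. Compare sources on matched constructs in the first batch, counting reproducible motifs, because the odds above are rough and may differ for mouse.
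7. Retry failures in fibroblast lysate, which may supply missing partners or modifications.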